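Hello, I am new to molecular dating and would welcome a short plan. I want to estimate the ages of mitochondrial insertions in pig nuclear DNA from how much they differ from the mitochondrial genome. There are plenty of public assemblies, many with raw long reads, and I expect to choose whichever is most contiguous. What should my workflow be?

Start with many assemblies from different pipelines. Certain pig insertions show roughly 2% divergence in some assemblies and 10% in most, so a single choice can make them seem five times younger.

Match loci by their flanks, align all copies to one mitochondrial genome, and date those that agree. For copies several points higher in identity, examine raw long reads anchored in unique flanks. If the read consensus is more diverged, try that for dating first. Even a confirmed outlier should never supply the date alone. Lacking reads, use the commonly shared lower identity.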